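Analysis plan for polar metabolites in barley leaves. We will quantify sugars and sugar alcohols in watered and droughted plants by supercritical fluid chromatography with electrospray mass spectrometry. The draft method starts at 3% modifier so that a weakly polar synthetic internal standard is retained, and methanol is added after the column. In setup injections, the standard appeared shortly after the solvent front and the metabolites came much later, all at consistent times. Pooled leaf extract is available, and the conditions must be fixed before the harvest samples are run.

The starting composition will be set by the first metabolite to elute. Starting low for the standard's sake sends it into the source in CO2-rich effluent, which can make the spray pulse. Its area may then be erratic even with post-column methanol and consistent retention. All results would inherit that error because, for independent errors, the relative standard deviation (RSD) of a ratio is approximately √(RSD(metabolite)² + RSD(standard)²).

1. We will scout to 50% modifier on a hybrid-silica diol column at 40 °C, using 20 mM ammonium formate in methanol. We will confirm that every target is detected, especially if organic acids or amino acids are added to the panel.

2. We will calculate the modifier percentage at which the earliest metabolite elutes, correcting for the gradient delay.

3. We will place the start a few points below that value. For example, first elution at 19% would give a start near 15%, which also shortens the gradient.

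4. We will inject spiked leaf pool six times at the new start and six times at 3%. For each setting, we will tabulate RSDs for the raw standard area, the metabolite areas and their ratios. Scatter limited to early peaks will be read as a sign of pulsing, particularly if their UV areas, where measurable, are steady.

5. We will require the early metabolites to remain resolved and the standard to clear the solvent front. If the standard is lost in the front, or dividing by it worsens precision, we will replace it with one eluting among the targets. Any compound native to barley will be used in isotope-labelled form.

Support for a higher start is preliminary, and some columns and interfaces may not show the problem, so the replicate injections will decide the final setting. If the metabolites need low modifier levels to separate, we will keep the low start and use a later standard.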